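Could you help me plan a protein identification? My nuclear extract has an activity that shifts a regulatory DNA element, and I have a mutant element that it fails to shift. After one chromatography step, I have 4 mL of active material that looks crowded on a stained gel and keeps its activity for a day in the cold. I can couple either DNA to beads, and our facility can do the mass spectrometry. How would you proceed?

I would use two successive bindings. Comparing the beads directly risks a mass of irrelevant hits, with your protein showing up in the negative control too.

Set the material to your binding-assay salt, titrate poly(dI-dC), and prepare duplicate, equally loaded batches of each resin. Mix 2 mL with mutant resin and 2 mL with wild-type for about an hour, chilled. Then give each unbound fraction a fresh batch of the other resin and repeat. That exchange matters most: both samples have shed sticky proteins, and the one arriving on mutant resin has also shed your factor.

The track record is short, so let gel shifts guide you. Continue only if the first mutant resin spares the activity and the first wild-type resin removes most of it. More resin can improve poor depletion.

After matched washes, elute the second resins with increasing KCl. Give the facility the active wild-type fraction and its control partner. Pursue the enriched proteins with the most spectra and distinct peptides, testing mixtures too, and confirm them by antibody supershift.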